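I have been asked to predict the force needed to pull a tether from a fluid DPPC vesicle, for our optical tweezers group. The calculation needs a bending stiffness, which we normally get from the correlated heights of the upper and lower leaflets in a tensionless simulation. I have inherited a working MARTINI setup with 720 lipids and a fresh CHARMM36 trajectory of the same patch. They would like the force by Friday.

My force depends on the bending modulus κ, so I should check the box first. Leaflets decouple near qd = 0.82 nm⁻¹ in CHARMM36, roughly 25% below MARTINI's 1.1. This patch offers just two wavevector magnitudes under 0.9qd, however long I run it, and I need at least four.

For 5% in κ, I'll request about 1,800 lipids and longer sampling, initially a microsecond. Within that window I'll fit the interleaflet height cross-spectrum as C = (kT/L²q⁴)(1/κ + q²/κθ)[1 − (q/qd)⁴], where L is box width. I'll let κ, the tilt modulus κθ and qd all vary.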